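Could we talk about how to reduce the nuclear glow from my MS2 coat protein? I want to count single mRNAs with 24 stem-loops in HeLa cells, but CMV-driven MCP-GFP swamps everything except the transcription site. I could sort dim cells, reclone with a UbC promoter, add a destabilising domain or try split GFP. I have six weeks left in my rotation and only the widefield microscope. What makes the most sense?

Sort dim cells now, and start the UbC version in parallel as a backup. The glow is unbound MCP-GFP, so you need much less of it, and sorting is the fastest route.

- If your line is stable, collect the dimmest 5 to 10% of GFP-positive cells plus a slightly brighter bin, and image after a week. Choose by spot contrast, since too little MCP leaves loops unfilled.
- If you transfect transiently, try ten- to twentyfold less MCP plasmid with carrier DNA and image the faintest cells.
- For UbC, borrow a lentiviral NLS-tandem MCP-GFP construct if you can, infect at low multiplicity and sort. Allow about three weeks.

I'd skip the destabilising domain and split GFP, as either could use up your rotation in optimisation.

Widefield is fine for this. Use a 60x or 100x oil objective of about 1.4 NA, low-fluorescence medium and 50 to 100 ms exposures. Look first in the thin cytoplasmic edges, where an NLS on MCP keeps background lowest. Real mRNAs should be similar in brightness and absent from cells lacking the stem-loops.

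Nuclear mRNAs will remain harder to count. Order smFISH probes against the MS2 repeats now, because they will validate your live counts and give you fixed-cell numbers if imaging still isn't working by week three.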